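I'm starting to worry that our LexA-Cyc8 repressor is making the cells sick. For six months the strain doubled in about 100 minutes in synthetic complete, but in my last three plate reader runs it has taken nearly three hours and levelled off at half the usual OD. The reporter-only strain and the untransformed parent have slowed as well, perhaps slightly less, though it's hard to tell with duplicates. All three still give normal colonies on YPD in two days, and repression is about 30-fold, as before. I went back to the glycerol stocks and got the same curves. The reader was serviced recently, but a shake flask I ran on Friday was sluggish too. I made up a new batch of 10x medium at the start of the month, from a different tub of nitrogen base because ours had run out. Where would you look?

Look at the new nitrogen base. The parent has slowed too, YPD growth is normal and repression is unchanged, so your repressor looks fine, and the sluggish flask clears the reader.

My bet is that the new tub lacks ammonium sulfate. That version is used at 1.7 g/L with 5 g/L ammonium sulfate added separately, whereas the version containing it is used at 6.7 g/L. Without it, cells rely on the supplemented amino acids for nitrogen, which could explain both slower growth and the lower plateau. Check the label for other omissions, such as vitamins, too. The next possibilities are a mistake in the 10x stock, such as too little glucose or supplement, or components that precipitated or were damaged by autoclaving.

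Run the parent in triplicate in your current medium, the same plus 5 g/L ammonium sulfate, a fresh batch from the new tub, and medium borrowed from another lab. Rescue by ammonium sulfate confirms the diagnosis. If only the fresh and borrowed batches work, it was the preparation, and if only the borrowed one works, replace the tub.

Filter sterilise the replacement stock, and once the parent is back near its usual doubling time, compare all three strains again. I wouldn't read anything into the small difference between duplicates, but I would repeat this month's quantitative measurements.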